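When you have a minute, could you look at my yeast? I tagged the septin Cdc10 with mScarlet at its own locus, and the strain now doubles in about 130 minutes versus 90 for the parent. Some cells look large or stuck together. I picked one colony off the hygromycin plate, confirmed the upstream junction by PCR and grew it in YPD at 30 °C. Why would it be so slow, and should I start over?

The tag is probably impairing Cdc10, since large, connected cells suggest faulty septin rings and cytokinesis. With only one colony, a bad integration, second mutation or ploidy change is also possible.

Before rebuilding, streak four to six more colonies, check both junctions and loss of the untagged allele, and compare growth and bud necks with the parent at 30 and 37 °C, since heat exposes septin defects. If one grows normally with clean rings, use it.

If all are slow, remake it with a longer flexible linker and mScarlet-I or monomeric GFP, or tag Shs1 instead. You could also add a tagged copy while keeping native CDC10. I wouldn't collect data with the current strain.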